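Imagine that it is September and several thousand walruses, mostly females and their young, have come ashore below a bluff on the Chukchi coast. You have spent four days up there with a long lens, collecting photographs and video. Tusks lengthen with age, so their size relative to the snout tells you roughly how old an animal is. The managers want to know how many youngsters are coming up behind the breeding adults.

Your most consequential measuring decision is which frame to use. A tusk tilted out of the image plane appears at its true length times the cosine of the tilt. At 25 degrees, a frontal ratio of 0.70 reads as 0.63, and an adult becomes a five-year-old or younger. You will struggle to see that tilt in a lone photograph.

Begin by selecting animals randomly across the entire herd, because dependent young gather near the water. For each, inspect about 40 seconds of video before and after the selection frame, even when that frame looks excellent. Choose the view with the tusk most nearly perpendicular to your line of sight.

Now divide tusk length by snout width for a frontal view, or by snout depth for a profile. The female classes are 2, 3, 4–5, 6–9, 10–15 and over 15 years. By width, they begin at 0.10, 0.27, 0.45, 0.65, 0.94 and 1.27. By depth, they begin at 0.09, 0.36, 0.66, 1.05, 1.59 and 2.13. Recognize calves and yearlings by body size.

Place unmeasurable animals by eye into 0–2, 3–5 or 6+ years where you can. Discarding them disproportionately loses the youngest.

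Next, score a subsample on both the first acceptable frame and the best. For each initial class, report the fraction that changed and the mean signed change with a bootstrap interval, then pool unstable classes. Be prepared for about a third of eight-class assignments to move, against perhaps one in twenty with three classes. These figures have little evidence behind them and no validation against known ages, so never use them as corrections. Natural overlap between ages also persists in perfect views.

And if you have only stills? Lead with the three broad classes and say that ages probably skew young. Even then, some apparent 3–5-year-olds will be adults, so do not announce strong recruitment.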